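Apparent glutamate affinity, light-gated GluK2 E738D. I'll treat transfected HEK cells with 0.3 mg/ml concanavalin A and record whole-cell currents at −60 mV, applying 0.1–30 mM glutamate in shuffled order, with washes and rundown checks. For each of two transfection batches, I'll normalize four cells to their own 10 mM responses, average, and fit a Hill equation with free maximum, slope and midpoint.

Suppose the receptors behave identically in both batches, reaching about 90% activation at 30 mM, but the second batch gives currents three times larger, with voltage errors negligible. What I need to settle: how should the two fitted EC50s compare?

Let's sit where the receptor sits. We are first coated with concanavalin A, which largely suppresses desensitisation and stays bound through the recording. Then glutamate comes and goes, sometimes at 30 mM. Could we be in a different state by the later applications? Residual desensitisation or rundown would have to change responses systematically with dose, and differently between batches, to separate the midpoints. With washes, shuffled order, rundown checks and identical receptor behaviour, that is unlikely.

Now we take the cell's view. Three times the current brings more sodium in, but the pipette replenishes the interior between applications, and voltage errors are negligible. Each receptor therefore sees essentially the same conditions, and the threefold factor cancels when we divide by that cell's 10 mM response.

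Does it matter that 10 mM isn't saturating? It only rescales the vertical axis, which our free maximum absorbs. Reaching 90% at 30 mM leaves a little extrapolation, adding similar uncertainty to both fits.

So we expect the same EC50 in both batches, within fitting error. If the Hill slope is near one, both should be roughly 3.3 mM, with fitted maxima around 1.3 times the 10 mM response.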